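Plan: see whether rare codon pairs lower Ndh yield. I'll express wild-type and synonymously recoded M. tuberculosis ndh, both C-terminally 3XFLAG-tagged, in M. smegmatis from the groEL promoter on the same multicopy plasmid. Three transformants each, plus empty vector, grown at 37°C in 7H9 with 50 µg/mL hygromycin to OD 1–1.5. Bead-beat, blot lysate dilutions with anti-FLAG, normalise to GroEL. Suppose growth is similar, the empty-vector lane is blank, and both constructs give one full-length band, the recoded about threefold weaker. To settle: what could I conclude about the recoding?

The blank empty-vector lane identifies the band as tagged Ndh. Both genes encode the same protein and tag, so transfer and antibody binding should be equivalent, and a weaker band means less protein. The dilutions let me compare within the linear range, and GroEL corrects for loading. A threefold gap across three transformants each is larger than I would expect from ordinary blot scatter. Similar growth and harvest density argue against a difference in the state of the cultures.

Could the expression system itself be making abnormal products? Many gene copies can strain folding, and hygromycin disturbs translation. However, the resistance enzyme phosphorylates and inactivates the drug, so ribosomes in cells growing under routine selection at 50 µg/mL should meet little of it. Both strains also share the backbone, promoter and drug concentration. To explain the gap, the system would have to spoil roughly two-thirds of the product from one construct while sparing the other. I see no smaller tagged species, smear or growth difference to suggest that. A C-terminal tag would miss chains that ended early, but if the recoded sequence makes more ribosomes give up, that is part of the effect of recoding on yield. There is no reason here to change the vector or the selection.

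What the blot measures is accumulated full-length protein, so the conclusion applies to the recoded sequence as a whole. Synonymous changes can act through translation or mRNA abundance, and this comparison does not need to separate those to establish a loss of yield.

I could conclude that the recoding lowers the steady-state yield of full-length Ndh to about one-third of wild type in M. smegmatis under these conditions, as predicted if rare codon pairs impair expression.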